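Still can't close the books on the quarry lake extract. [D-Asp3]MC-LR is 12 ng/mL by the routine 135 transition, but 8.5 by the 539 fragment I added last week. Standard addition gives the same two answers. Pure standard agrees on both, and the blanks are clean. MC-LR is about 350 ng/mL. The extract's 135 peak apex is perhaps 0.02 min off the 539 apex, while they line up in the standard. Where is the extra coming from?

My best bet is nearly coeluting isomers missing a methyl from the Adda backbone, called dmAdda variants. They share the 981.5 precursor and the 135 fragment but give 553 instead of 539, explaining both the disagreement and the shifted apex. At just 1% of your MC-LR, they would fill the gap. Standard addition corrects for suppression or enhancement, but can't remove another compound's signal.

Rerun the extract and standard, adding 375.2, 553.3, 361.2 and 585.3. The concentration from 375.2 should match that from 539. Coincident peaks on the other three at the 135 apex would indicate dmAdda, though that assignment is tentative without standards. Don't rely on 213, which these isomers also give.

The other candidate is MC-LR, if it elutes alongside, since about 1% crosstalk would account for the gap. Inject it alone at 350 ng/mL. A peak in the desmethyl 135 channel without 539 suggests crosstalk, so increase the pause between transitions or separate them in the list, but check the dmAdda channels too. A peak in both 135 and 539 suggests desmethyl impurity in that standard.

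[Dha7]MC-LR fits less well, since it also gives 539 and usually elutes with MC-LR. Check its position using 199 or a standard. If peaks overlap, halve the gradient slope through that region, try methanol in place of acetonitrile or a phenyl-hexyl column, then take high-resolution product spectra across the peak.

For now, 8.5 ng/mL is the better estimate. If you must close the books today, report it as provisional [D-Asp3]MC-LR with the interference noted, an upper limit until 375.2 agrees and [Dha7] is excluded. The 12 ng/mL is best treated as summed isomers.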